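Cysteine modification is meant to reveal how altering one site affects a protein. I read that when the site lies on a transporter's inner face, the effect on binding can look partial simply because too little reagent gets through the cell membrane. Sufficient detergent uncovers the full inhibition.

Porous culture inserts are meant to show whether cells can pass lipid to each other without touching. They can say no when unfiltered medium from the donor cells says yes. Possibly the lipid travels in packages too big for the pores.

What I take from both is that a weak response may describe the journey more than the destination. Now for my next job.

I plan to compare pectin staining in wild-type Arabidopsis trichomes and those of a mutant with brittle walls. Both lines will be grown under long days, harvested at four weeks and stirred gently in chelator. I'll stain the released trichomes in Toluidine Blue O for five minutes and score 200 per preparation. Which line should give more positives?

My readout also depends on something getting across, and my two samples may not be equally easy to enter. The tighter one will tend to read low. Dye is my reagent or lipid package, and the wall is probably my membrane. I expect mostly faint wild-type cells. I suspect that the mutant may crack and stain sooner, tempting me to claim that it holds more pectin.

The insert comparison has a limit: an oversized package won't fit through however long I wait, whereas this dye gets in eventually.

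Stirred trichomes should have about an hour, and five minutes is appropriate for vortexed ones. I'll run both lines in 0.01% dye, in the dark, for 5, 30, 60 and 120 minutes, then use a shared time of an hour or more at which both have plateaued. I won't suspect either of lacking pectin unless it is still pale then and weak in Ruthenium Red too.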